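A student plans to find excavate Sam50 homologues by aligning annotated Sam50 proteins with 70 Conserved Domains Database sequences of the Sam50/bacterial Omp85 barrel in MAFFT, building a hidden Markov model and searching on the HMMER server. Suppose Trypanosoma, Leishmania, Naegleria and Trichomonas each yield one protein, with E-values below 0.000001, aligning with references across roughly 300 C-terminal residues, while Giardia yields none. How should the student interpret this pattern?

The first thing I would weigh is whether the model could be recognising β-barrels in general. Alternating hydrophobic residues can produce weak matches across a few strands, roughly 20 to 60 residues. These alignments cover about 300, essentially the whole sixteen-stranded Omp85 barrel. With roughly 10,000 to 60,000 predicted proteins per organism, an E-value below one in a million leaves ample room for imperfect statistics: even a thousandfold underestimate would leave chance hits improbable. Generic recognition should also tend to recover Tom40 or porins, yet each positive genome gives just one protein. That explanation fits poorly.

Sensitivity is more likely to run out in Giardia, whose proteins are often highly divergent and whose mitosomes are greatly reduced. A missing gene model could also hide a homologue, although detection across four other diverse genera shows that the model has considerable reach.

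The student should treat the four proteins as convincing Sam50 homologues, supporting broad retention in excavate mitochondria and hydrogenosomes. Giardia should be reported as having no detectable Sam50, consistent with secondary loss, although this search cannot exclude extreme divergence. Adding the four hits to the model and searching Giardia's translated genome would strengthen that negative.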